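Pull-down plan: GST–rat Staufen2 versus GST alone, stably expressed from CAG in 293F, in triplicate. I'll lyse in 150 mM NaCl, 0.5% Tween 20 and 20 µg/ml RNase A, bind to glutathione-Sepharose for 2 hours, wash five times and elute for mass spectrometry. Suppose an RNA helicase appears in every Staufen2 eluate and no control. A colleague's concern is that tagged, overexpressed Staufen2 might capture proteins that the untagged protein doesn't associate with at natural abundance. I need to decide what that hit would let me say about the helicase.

GST alone controls for binding to the tag and resin, while RNase A makes bridging by exposed RNA less likely. Recovery in all three eluates after five washes, and in no control, argues against chance carryover.

Could overexpression create the hit? High bait levels can favour weak interactions, which would matter for a claim about complexes at natural abundance. That claim would take an endogenous co-immunoprecipitation. This screen asks which proteins Staufen2 can associate with, and capture still depends on the Staufen2 portion of the bait.

The helicase reproducibly and specifically co-purifies with GST–Staufen2 from RNase-treated 293F lysate, making it a good candidate partner, whether direct or within a complex.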